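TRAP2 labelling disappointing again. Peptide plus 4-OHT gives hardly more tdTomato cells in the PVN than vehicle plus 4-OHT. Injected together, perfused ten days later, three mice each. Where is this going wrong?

I'd suspect first that injection stress is labelling the PVN in both groups and burying the peptide's effect. Your absolute counts are the quickest clue: plenty of cells in the vehicle mice suggests background, while very few in either group suggests poor recombination or a weak stimulus.

For high background, handle the mice and give saline injections daily for five to seven days, dose in the home cage early in the light phase, and leave them undisturbed afterwards.

For low counts, check the 4-OHT, which precipitates and degrades easily. Prepare it fresh, protect it from light and give about 50 mg/kg in oil. Timing comes next. Co-injection can work, but Cre takes time to accumulate, so try 4-OHT 30 to 60 minutes after the peptide, or one to two hours after with a faster aqueous formulation. Ten days is ample for tdTomato.

Before spending more TRAP mice, give habituated wild types peptide or vehicle and stain for c-Fos at 90 minutes. A clear difference puts the fault in the trapping, while low Fos in both usually points to the peptide's dose, route or batch. If those check out and its receptor is Gs-coupled, stain for phospho-CREB too, since some neurons can respond to Gs with little of the Fos that TRAP2 needs, though this may not apply in the PVN.

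Then repeat with about six per group, since three can hide a moderate effect, and add hypertonic saline as a positive control if your licence allows. If trapping stays poor, use acute c-Fos for mapping, or a cell-type Cre line for manipulation.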